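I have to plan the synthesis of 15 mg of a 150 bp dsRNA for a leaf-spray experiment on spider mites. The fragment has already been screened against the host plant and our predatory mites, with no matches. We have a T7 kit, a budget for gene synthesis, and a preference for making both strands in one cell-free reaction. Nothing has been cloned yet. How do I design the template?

Silencing the wrong species is what most colleagues would ask about, and the screen has addressed that.

My reflex would be to flank the fragment with two promoters. But that asks one length of DNA to serve enzymes going in contrary directions, and whenever a route is used from both ends at once, its users can hold each other up. Polymerases probably do just that, although the mechanism is inferred. A short target doesn't escape the loss: even at this length, inward-facing promoters yield several times less in vitro. I'd spend most of the kit making up the difference.

Outward-facing promoters with separate target copies give roughly three- to sevenfold more, so that's what I'll order. The middle will be a 225 bp spacer, with a T7 promoter leading away on each side. Each promoter gets a copy of the fragment, followed by T7, rrnB T1 and T7 terminators oriented to stop it. Both copies must read the same way along the plasmid, or I'll get one strand and no duplex. Repeats can trouble gene synthesis, so I may order the halves separately, and I'll confirm both after cloning.

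The terminators are worth including because, with trimming, they leave fewer apparent multimers than run-off. I'll therefore linearize in the backbone, incubate 250 fmol per 20 µL for two hours at 37°C, and digest with DNase and RNase T1 before purifying. The pilot's full-length yield will set the volume for 15 mg.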